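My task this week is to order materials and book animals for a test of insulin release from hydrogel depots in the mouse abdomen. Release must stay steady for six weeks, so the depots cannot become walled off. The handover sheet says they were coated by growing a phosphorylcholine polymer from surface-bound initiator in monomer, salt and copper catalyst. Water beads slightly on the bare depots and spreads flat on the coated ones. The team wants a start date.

I cannot set a date until I trust that coating. With no free initiator listed, flat spreading suggests micrometre overgrowth, which can roughen gels and produce much thicker capsules than no coating. That could slow release and be blamed on our formulation. I will compare coated and bare depots by profilometry. If roughness is up severalfold, we remake them with one sacrificial initiator per ten monomers, giving smooth brushes of about ten units. Surface phosphorus will confirm grafting, since wetting should barely shift. The evidence is narrow, so I will also budget for bare controls and histology.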